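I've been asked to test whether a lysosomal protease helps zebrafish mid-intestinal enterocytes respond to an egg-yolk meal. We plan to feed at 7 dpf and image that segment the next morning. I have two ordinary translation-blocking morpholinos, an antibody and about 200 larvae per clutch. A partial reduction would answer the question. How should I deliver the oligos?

Anything injected into the egg will be mostly spent by then, so I think of gavage or a carrier. But my target cells make their living by swallowing the fluid around them. When a cell takes in that much, even a molecule that mostly stays trapped in vesicles may get through in useful amounts.

Here the fluid is tank water passing along the gut, and these enterocytes do let enough plain morpholino reach its RNA. Assuming otherwise would cost me days of needless handling.

So I'll soak the larvae in 20 µM oligo from 6 dpf, feed 24 hours later, and keep it in the water until imaging. Siblings get a matched control, and the second oligo will test any phenotype. I expect partial knockdown in that segment alone, so that is where I'll measure the protein, allowing about 48 hours of exposure if it is stable.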